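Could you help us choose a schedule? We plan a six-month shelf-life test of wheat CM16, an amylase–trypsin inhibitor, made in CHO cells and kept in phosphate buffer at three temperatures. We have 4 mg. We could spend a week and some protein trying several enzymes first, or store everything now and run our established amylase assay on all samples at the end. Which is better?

Spend the week. Your assay was chosen for the family, whereas your sample is one member produced outside the plant. Such proteins can lack the expected function from the outset, and a loss cannot be measured from zero. If your CM16 is like that, every temperature will look equally ruinous six months from now.

I can only suspect this for CM16. However, CM3 from human cells, and 0.19, CM1 and CM3 from Pichia, can lack both namesake activities, for reasons not settled, though misfolding is suspected for the Pichia proteins. The best-supported target for human-cell CM3 is α-glucosidase, so include it as a candidate.

Titrate fresh CM16 against amylase, trypsin and α-glucosidase, each with a known inhibitor and a mock purification. Begin storage once one enzyme shows dose-dependent inhibition that the mock lacks, and keep that curve as your baseline.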